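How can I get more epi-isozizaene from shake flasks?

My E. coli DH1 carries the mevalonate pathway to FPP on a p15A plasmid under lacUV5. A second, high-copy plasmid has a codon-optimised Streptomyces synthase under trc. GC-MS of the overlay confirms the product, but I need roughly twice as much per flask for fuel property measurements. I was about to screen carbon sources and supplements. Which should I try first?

Screening media is the usual move, but it can leave a synthase shortage untouched. Even codon-optimised, high-copy trc constructs can make too little enzyme, and leftover FPP inhibits mevalonate kinase. First put the synthase alone under T7 on a ColE1-type plasmid. Switch to DH1(DE3), because plain DH1 lacks T7 RNA polymerase, and keep your moderate upstream plasmid. Compare 72-hour titres against trc in that same host. A bacterial synthase may give roughly triple, while a plant enzyme may gain little. Evidence covers few enzymes, so let your control decide.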